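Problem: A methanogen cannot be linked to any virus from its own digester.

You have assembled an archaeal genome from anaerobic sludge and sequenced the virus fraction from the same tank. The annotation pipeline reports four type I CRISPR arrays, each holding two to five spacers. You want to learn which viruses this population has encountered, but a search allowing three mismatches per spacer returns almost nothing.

Spacer lists come from software that estimates a consensus repeat and reports whatever lies between its copies. The outermost copies are often degenerate, which probably explains why the consensus can come out too short in small arrays. The leftover repeat bases are then attached to every spacer. Viruses match these bases only by chance, so k extra bases add about 0.75k mismatches. Loosening the filter admits false links, so inspect the spacers first.

1. Retrieve each array with its neighboring DNA, and sort the arrays into repeat families. Set their direction from transcripts or a characterized related repeat.

2. Line up each family's distinct spacers by their 5′ ends and then by their 3′ ends. Calculate the frequency of the commonest base in each column. This is the decisive check, because a terminal run of nearly invariant columns suggests repeat sequence. Its length, up to where conservation collapses, is k. One conserved base does not justify trimming.

3. Transfer those k bases to the adjoining repeat, and lengthen the outermost repeat equally even if it diverges. Confirm that internal repeats match each other and any characterized relative. Leave variable spacer ends and full-length repeats as they are.

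4. Align the gaps between neighboring arrays, where degenerate repeats may reveal overlooked spacers.

5. Search again with CRISPR arrays excluded from the targets. Extend each alignment across the whole corrected spacer before counting mismatches, and remove redundant hits.

6. Plot about ten bases from each side of the targets, using the strand that matches the spacer. A motif directly at the 5′ edge, supported by several independent spacers, strengthens the links, although it remains a provisional PAM until tested by interference. A motif on the other side suggests reversed orientation.

How often boundaries are miscalled is not established. In your own alignments, mismatches piled at one end suggest that an error remains.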